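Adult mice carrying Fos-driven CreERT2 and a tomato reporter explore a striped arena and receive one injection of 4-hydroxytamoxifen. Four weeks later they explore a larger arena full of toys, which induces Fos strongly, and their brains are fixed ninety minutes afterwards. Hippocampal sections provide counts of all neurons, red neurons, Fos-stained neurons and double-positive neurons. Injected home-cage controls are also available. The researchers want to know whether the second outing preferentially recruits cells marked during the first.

Begin with how a neuron turns red. In a simple model, its chance of recombining during an episode is P = 1 − exp(−H), where H is proportional to the integral of CreERT2 level multiplied by active drug level over that episode.

Two episodes contribute H₁ + H₂. When they fall within one period of drug activity, stronger driver expression can make H₂ exceed H₁, and a dose aimed at the first population preferentially marks the second. One would then need progressively delayed doses or a more selective driver.

Here the outings are four weeks apart, and injected 4-hydroxytamoxifen acts on a scale of hours. The drug term at the second outing is effectively zero, so H₂ is negligible however strongly Fos is induced. Red marks activity around the first outing, plus background, and Fos staining marks recent activity. The standard overlap calculation applies.

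1. For each mouse and hippocampal region, let N be all neurons, R the red neurons, F the Fos-positive neurons and B those with both signals. Use fixed thresholds and count blind to group.
2. Estimate the probability of being red as R/N and that of being Fos-positive as F/N.
3. If the two are independent, their probabilities multiply. The expected number of double-positive cells is therefore E = N × (R/N) × (F/N) = RF/N.
4. Calculate enrichment as B/E = BN/(RF). A value above one means that marked cells are recruited more often than chance predicts. A large second response is allowed for because F is in the denominator.
5. Report B/R as well, which is the fraction of marked cells reactivated.
6. Treat mice as the replicates, and compare with the home-cage controls to assess labelling unrelated to the arena.

Recombination captures only some active neurons, so R is a sample of the first population and should not be reported as its full size.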